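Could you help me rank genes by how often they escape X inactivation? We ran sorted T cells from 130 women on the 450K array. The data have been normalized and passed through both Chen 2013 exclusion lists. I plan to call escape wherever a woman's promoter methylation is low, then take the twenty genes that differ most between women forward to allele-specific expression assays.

Redo the polymorphism filter before ranking anything. The Chen polymorphic list contains no X probes, even though the cross-reactive list does. Your X data therefore look filtered, but a variant under a promoter probe could still mimic escape in some women and push that gene up your ranking.

1. Match each list to the manifest and count distinct probes on each chromosome. The overall percentage removed cannot tell you what happened on X, and an empty X row means absent coverage.
2. Apply a recent annotation with confirmed X entries, preferably covering the last five probe bases and extension site. Around 150–180 X probes should be flagged at minor allele frequencies above 1%. Inspect intensities too if your donors' ancestries are poorly represented in the reference.
3. Keep the cross-reactive filter. Consider dropping repeats, along with cancer-testis promoters, which are usually methylated whatever their inactivation status.
4. Record the reference version, threshold and removals by chromosome, then call escape and rank the genes.

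Before ordering assays, check alignment specificity for candidates in retained repeats or the X-transposed region.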